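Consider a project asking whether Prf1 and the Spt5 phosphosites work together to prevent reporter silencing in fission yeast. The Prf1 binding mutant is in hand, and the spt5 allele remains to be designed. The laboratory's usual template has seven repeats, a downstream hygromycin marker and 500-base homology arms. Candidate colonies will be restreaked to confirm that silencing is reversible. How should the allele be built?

Reporter mutations could mimic silencing, but the reversibility test will identify them.

The template is less innocent, since it brings a structural change along with any substitution placed in it. Cells may tolerate that change, even alongside one mutation, and reveal their dependence on the missing structure only when another is added.

In this case the missing structure is eleven of the eighteen native repeats. On the short template, combining the phosphosite and Prf1 mutations silences roughly three quarters of colonies. At full length, the combination adds little or nothing. The template would thus make partners in one pathway look separate.

Truncation is a mutation in its own right, and neither a normal control nor matching single-mutant phenotypes clears it of creating synergy. Have all eighteen repeats synthesized with the substitution, replace the endogenous array, and confirm the repeat count by sequencing. Test wild type, both singles and the double at this length before assigning a pathway. If the short template is also used, give it its own four genotypes and analyse them separately.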